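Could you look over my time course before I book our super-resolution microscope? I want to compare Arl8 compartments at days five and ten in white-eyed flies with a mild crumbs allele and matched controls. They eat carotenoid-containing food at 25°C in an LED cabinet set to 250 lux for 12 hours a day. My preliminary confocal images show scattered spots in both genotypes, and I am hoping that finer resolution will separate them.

Change the cabinet before changing microscopes. Your lighting may be about tenfold too weak, and finer resolution cannot recover a light-dependent defect that never developed. The scattered control spots are the clue, since normal rows form reliably only under bright days.

First, put a meter beside the vials and set 2,100–2,500 lux for 12 hours, followed by complete darkness. This allele stays intact through ten days on that cycle, covering both time points. Keep the nights, because constant light produces clusters in controls as well.

Second, run a five-day pilot. The minimum effective brightness is unknown, and your LED spectrum needs its own calibration. Aim for control rows near the rhabdomere bases. Frequent large clusters suggest overexposure or a nighttime leak.

Third, dissect both genotypes together about six hours after lights-on and verify the rhabdomeres with phalloidin. Divide spot size and intensity by the matching control means, treating flies as replicates. Include dark-kept siblings, in which the increase should vanish.

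If you add other mutants, pilot their exposure separately, as some deteriorate within ten days under cycles of only 1,200–2,000 lux.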